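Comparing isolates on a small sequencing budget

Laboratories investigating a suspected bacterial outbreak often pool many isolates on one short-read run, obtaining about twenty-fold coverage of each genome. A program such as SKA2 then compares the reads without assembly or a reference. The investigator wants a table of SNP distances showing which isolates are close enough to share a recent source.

At such coverage, the error filter must be set from the data. By default, SKA2 ignores k-mers seen fewer than five times, which can erase most true SNPs and make isolates appear falsely close. The analyst should plot the counts from `ska cov`, including those of the shallowest isolates, and identify the valley separating errors from genuine sequence. That count, typically 3, becomes `--min-count` in a fresh `ska build` from the reads. Roughly a tenth of SNPs will still be missed. Defaults are adequate around 60×, and assemblies bypass this filter.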